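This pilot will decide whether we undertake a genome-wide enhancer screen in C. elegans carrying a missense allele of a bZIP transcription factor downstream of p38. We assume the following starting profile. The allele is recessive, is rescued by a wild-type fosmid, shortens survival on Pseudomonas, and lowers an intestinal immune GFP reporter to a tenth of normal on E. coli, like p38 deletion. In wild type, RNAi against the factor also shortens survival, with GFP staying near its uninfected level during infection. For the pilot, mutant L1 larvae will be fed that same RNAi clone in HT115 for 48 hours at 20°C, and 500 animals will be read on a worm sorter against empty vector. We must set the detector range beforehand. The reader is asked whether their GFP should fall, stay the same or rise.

A recessive, rescuable allele that resembles p38 deletion looks like a simple loss of function. On that reading, RNAi would remove any residual activity, and GFP would fall or stay at its floor.

However, the mutant and the knockdown differ in an important way, since one contains an altered protein and the other has less protein. Both shorten survival, but that could follow from any failure to induce defenses. Their reporter levels are more informative. Knockdown leaves GFP near the normal uninfected level, whereas the mutation lowers it to a tenth. Having the mutant protein appears worse for expression than losing the factor.

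Weak RNAi could explain this if the remaining protein sustained basal expression. That remains possible, but the clone is effective enough to block induction and shorten survival. Pseudomonas might also support GFP through another pathway, since the knockdown was read during infection, but that requires a separate input that happens to restore the uninfected level. A background mutation is unlikely given fosmid rescue, and HT115 is shared with the empty vector control.

A more economical explanation is that the factor represses the reporter until p38 converts it into an activator. Deleting p38, or making the factor unresponsive to it, would lock in repression, while depleting the factor would remove both repression and induction. Recessiveness and rescue do not exclude this, because responsive wild-type protein could compete with the mutant at the promoter. A missense change should also leave the transcript susceptible to RNAi, and 48 hours of feeding is normally ample in the intestine.

GFP should therefore rise, probably severalfold and possibly toward the uninfected wild-type level, about ten times its starting value. The direction is likely, though the repressor mechanism is inferred and the size depends on knockdown. Set the detector to cover the mutant baseline through uninfected wild type, with headroom above it.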